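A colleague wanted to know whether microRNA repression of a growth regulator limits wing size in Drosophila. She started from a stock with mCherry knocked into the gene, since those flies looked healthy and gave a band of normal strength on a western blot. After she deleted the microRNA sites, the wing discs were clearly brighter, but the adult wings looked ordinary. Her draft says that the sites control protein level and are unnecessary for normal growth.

The expression claim stands, but the growth claim needs the same deletion in flies without mCherry. A tag can weaken a protein slightly while leaving enough activity for ordinary development, and a blot reports only how much protein is present. Her flies could therefore contain extra protein whose total activity is still too low to alter the wing.

She should inject untagged embryos with reagents for the identical deletion, because the tag lies too close to the edit to be crossed away. She should then raise both mutants and both parents together, and confirm by RT-qPCR that the deletion changes the mRNA similarly in each background. The tagged pair supplies the fluorescence measurement. Wing area should be measured in all four stocks, with the conclusion resting on the untagged pair.

If derepression is similar but the untagged wings change more, the tag is probably interfering. Evidence for such masking is narrow, and her fusion may be fine. Her present flies cannot settle that, so the growth claim should wait.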